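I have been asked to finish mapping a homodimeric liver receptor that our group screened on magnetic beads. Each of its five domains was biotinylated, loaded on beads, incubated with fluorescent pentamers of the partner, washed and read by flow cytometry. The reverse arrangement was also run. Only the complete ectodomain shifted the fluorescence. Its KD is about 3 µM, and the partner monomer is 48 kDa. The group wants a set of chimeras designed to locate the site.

Before I draw chimeras, what have these beads excluded? They use pentamers and washes just as a plate assay does, and on plates a domain from a homodimer can be silent in both directions while keeping its affinity by surface plasmon resonance (SPR). Reading the result in a cytometer gives me no protection from that. The reason might be lost pairing or the washing itself. The evidence is slim and comes from plates, but I can check directly with proteins we already own.

My main decision, then, is to run all five negative domains by SPR first.

I'll use a streptavidin chip with 150 response units of our 20 kDa tag as reference. Equal molar loading means 150 × construct mass / 20, so I need 270 units of each 36 kDa fragment and 750 of the 100 kDa ectodomain.

The pentamer would flatter the affinity, as would aggregates, so I'll inject monomer that has just come off the gel filtration column. A series from 0.3 to 30 µM brackets the known KD. I'll use 20 µl/min for plateaus and 100 µl/min for rates.

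After reference subtraction, I'll fit response against concentration C with R = Rmax × C / (KD + C). My benchmark for KD and off-rate must be the complete ectodomain, also on the chip. One-site capacity for a fragment is 270 × 48 / 36, or 360 units. Falling well short with an ordinary KD would suggest a partly active surface.

Anything blank gets another try at higher density against a matched reference. I also want duplicate injections that overlay after regeneration, and a repeat from fresh batches.

If one domain binds specifically and saturates with near-intact affinity, I'll assign it the main site and leave the need for dimerisation open. If none does, folding and oligomeric state come next, followed by adjacent pairs and forced dimers. For now, my report can say only that the bead assay did not detect binding.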